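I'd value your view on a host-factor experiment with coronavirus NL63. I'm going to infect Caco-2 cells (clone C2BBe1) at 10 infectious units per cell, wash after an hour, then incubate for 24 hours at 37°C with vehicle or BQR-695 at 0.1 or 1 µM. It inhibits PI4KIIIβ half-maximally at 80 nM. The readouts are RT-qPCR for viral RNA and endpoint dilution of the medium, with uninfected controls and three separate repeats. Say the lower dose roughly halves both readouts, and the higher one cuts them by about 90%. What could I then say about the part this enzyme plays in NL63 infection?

My first question is what separates treated from vehicle wells besides PI4KIIIβ activity. The host cells could be sicker, and that wouldn't cancel against uninfected controls read only for virus. But to explain these numbers by cell loss, I'd need about half the monolayer gone at 0.1 µM and most of it at 1 µM, within a day, which would be obvious under the microscope. Subtler metabolic harm is possible, but these are modest concentrations of a fairly selective inhibitor on robust cells. The response also fits the intended target: simple inhibition with an 80 nM midpoint predicts roughly 56% and 93%. Cellular and enzyme potencies needn't match, so that agreement is only supportive, but I think general toxicity is unlikely. A viability reading in parallel drug-treated wells would document it.

Next I wonder about drug carried into the endpoint assay, since only the treated medium contains it. At a thousandfold dilution, even the higher dose becomes 1 nM, far too little to matter. It could interfere if the endpoints fell in the first dilution or so, but it couldn't explain the matching fall in RNA measured directly.

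Leftover inoculum is shared by all wells, yet it doesn't cancel in a ratio, and it could be appreciable at this multiplicity. However, it would set a floor and understate inhibition. A 90% drop would itself show that most of the vehicle signal depends on new replication.

So I'd say the results support PI4KIIIβ activity being needed for efficient NL63 replication in these cells. Because the drug goes on after the first hour, the effect is probably after entry, although late internalisation isn't excluded. If the RNA is cell-associated, its parallel fall with infectious yield points to RNA amplification or an earlier step, rather than assembly or release alone. I wouldn't claim that the enzyme is essential or builds the replication membranes, and knockdown or rescue with a drug-resistant enzyme would firm up the attribution.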